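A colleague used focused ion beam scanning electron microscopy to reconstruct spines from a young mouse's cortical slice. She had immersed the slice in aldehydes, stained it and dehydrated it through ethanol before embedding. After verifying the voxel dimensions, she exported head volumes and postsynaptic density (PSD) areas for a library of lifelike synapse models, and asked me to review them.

Such reconstructions record tissue after fixation and dehydration, when heads may have lost almost half their volume while PSDs have held their size. Accurate voxels cannot undo that, and inflating whole meshes would oversize the synapses.

I advised provisionally multiplying head diameters by 1.22 and head volumes by 1.81, leaving PSDs and necks unscaled. Because the effect varies among laboratories, she should split her next animal's tissue between this protocol and high-pressure freezing, compare the size distributions, and derive one factor for heads and another for PSDs.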